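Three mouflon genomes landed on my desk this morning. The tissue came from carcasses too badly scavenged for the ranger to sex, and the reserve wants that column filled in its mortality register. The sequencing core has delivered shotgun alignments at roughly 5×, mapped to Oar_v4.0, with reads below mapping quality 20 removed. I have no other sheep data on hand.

X dosage should answer this, provided I judge it against what this reference actually yields. I should expect something like 0.74 from a female and 0.42 from a male, both short of the textbook 1.0 and 0.5. Borrowing the human female threshold of 0.80 could make me report an ordinary ewe as unknown.

For each carcass, I'll normalise read counts by chromosome length and form 26 ratios, X over each autosome. Their mean is Rx, and SE = SD/√26.

Ideally I would plot many animals and put cutoffs between the two clusters. Three cannot define clusters, and k-means would split them even if all were female. Since my assembly and filter match, I'll use the Oar_v4.0 starting values: XX for Rx − 1.96 × SE > 0.65, XY for Rx + 1.96 × SE < 0.50, and undetermined otherwise.

A narrow interval near 0.74 will go down as female, since it does not itself suggest contamination or mosaicism. These cutoffs lack independent validation, so I'll ask for known-sex genomes to process alongside mine.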